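A weak signal from carboxylated mannan, a modified yeast polysaccharide, seems to show that modification has ruined its binding to a lectin protein. Part of that deficit belongs to the buffer. Extra calcium raises its signal, by an uncertain mechanism, and leaves unmodified mannan's unchanged.

Similarly, lung cells derived from stem cells look less authentic when grown with the fibroblasts that primary lung cells require, because those fibroblasts make them lose identity markers. In each case, conditions fitted to the original material penalise its counterpart.

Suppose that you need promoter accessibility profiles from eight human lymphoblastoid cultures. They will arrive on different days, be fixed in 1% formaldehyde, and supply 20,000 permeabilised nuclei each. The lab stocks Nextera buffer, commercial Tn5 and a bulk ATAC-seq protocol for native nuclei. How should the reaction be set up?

Fixed nuclei are the counterpart here, and the native protocol's 37 °C corresponds to the calcium or fibroblasts. Copying it sacrifices promoter signal. At 55 °C, transcription start site enrichment rises about 1.5-fold in fixed nuclei, although it falls in native ones. Enhancer coverage dips slightly.

1. Suspend the nuclei in 6.6 µL PBS with 0.04% BSA.
2. Add 10 µL 2× buffer, 0.2 µL each of 1% digitonin and 10% Tween-20, 2 µL water and 1 µL loaded Tn5.
3. Incubate all eight at 55 °C for 30 minutes without shaking.
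4. Reverse crosslinks with SDS and proteinase K at 65 °C for 15 hours, then purify.
5. Order at least twice the nuclear reads needed, since heat increases an already large mitochondrial share.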